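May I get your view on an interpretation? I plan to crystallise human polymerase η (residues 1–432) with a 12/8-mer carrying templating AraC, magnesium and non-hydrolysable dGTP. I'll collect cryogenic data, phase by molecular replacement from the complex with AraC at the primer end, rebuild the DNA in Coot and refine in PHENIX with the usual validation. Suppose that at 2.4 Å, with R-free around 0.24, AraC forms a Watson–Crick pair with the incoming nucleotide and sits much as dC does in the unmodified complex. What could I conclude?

The first consideration is model bias, since molecular replacement supplies phases that favour whatever was put into the model. To overturn this interpretation, bias would have to conceal a substantially displaced or unpaired nucleotide. That is unlikely here. The templating residue is a very small fraction of the scattering matter, so the phases are dominated by the protein and remaining DNA, and the search model carries its AraC at a different position. At 2.4 Å, with a well-refined model, a misplaced base should produce clear positive and negative difference density. R-free alone cannot validate one residue, but an omit map excluding AraC and the incoming nucleotide is a routine way to display the local evidence and would be expected to confirm the pair.

The second consideration is the level of detail. This resolution is adequate for base position, pairing geometry and the course of the backbone. Exact sugar pucker and differences of a few tenths of an ångström depend more on restraints, which must specify arabinose stereochemistry at C2′. This limits fine comparisons with dC but does not undermine their overall similarity.

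Finally, a frozen complex with a non-hydrolysable analogue represents a state before chemistry. Such analogues generally mimic nucleotide binding well, so the pairing is informative, although it cannot give a reaction rate.

The supported conclusion is that human polymerase η can accommodate templating AraC in an essentially normal insertion complex, forming a Watson–Crick pair with the incoming dGTP analogue without major distortion relative to dC. If the primer 3′-OH, α-phosphate and magnesium ions are also normally aligned, the complex can reasonably be described as poised for correct insertion. This provides a structural explanation for how G could be inserted opposite AraC, while efficiency, fidelity, subsequent extension and importance in cells require their own measurements.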